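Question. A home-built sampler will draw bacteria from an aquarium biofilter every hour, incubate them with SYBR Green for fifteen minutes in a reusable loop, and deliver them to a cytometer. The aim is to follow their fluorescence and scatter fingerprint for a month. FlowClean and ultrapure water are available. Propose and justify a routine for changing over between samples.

Model answer. The loop is both the object being cleaned and the place where cells wait. Any active cleaner retained there has time to modify them, which could pass for ecological change.

In automated DAPI staining, neat or 10% FlowClean can distort patterns, probably through residual protease and detergent, and neat cleaner removes scarcely more cells than water. With another dye and sampler, this is a risk to be tested.

Begin with 1% FlowClean in ultrapure water, followed by two ultrapure rinses. Using a fixed reference, compare fingerprints with those from water-only washing and hand staining. Measure carryover over about ten sample and blank pairs, taking 1–4% as a guide, although sticky biofilter cells may exceed it. Adopt the weakest wash that brings carryover near its minimum while keeping patterns within replicate variation.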